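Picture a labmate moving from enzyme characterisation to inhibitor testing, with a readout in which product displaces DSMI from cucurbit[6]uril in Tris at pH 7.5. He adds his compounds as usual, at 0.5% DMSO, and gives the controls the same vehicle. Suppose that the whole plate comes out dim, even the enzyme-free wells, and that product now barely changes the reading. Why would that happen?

DMSO dims the host-dye complex itself, without any enzyme, while leaving free dye unaffected. At 0.5%, about 70 mM, it erases most of the window. The reason is less certain than the effect. DMSO probably competes for the host's cavity, but it might dim dye that remains bound. Matched controls cannot restore the window, whereas keeping DMSO at or below 0.005% at detection works under either explanation. He should dissolve the inhibitors in water if he can, and otherwise run the reaction separately and dilute samples 100-fold into the reporter.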